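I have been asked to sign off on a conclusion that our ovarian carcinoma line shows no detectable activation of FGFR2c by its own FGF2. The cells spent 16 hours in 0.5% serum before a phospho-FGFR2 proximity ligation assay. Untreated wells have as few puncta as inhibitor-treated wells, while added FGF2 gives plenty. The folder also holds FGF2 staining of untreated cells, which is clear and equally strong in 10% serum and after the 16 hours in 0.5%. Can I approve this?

The FGF2 staining is unchanged in low serum, and that decides it for me. I would worry if starvation had lowered the cells' own ligand, because a loop can then vanish while added FGF2 still works. Evidence for that effect is thin and results differ between cell types, so anyone reading such data should check ligand under both conditions. Here that is done, and the ligand held. Low serum is therefore simply the cleaner condition. I will approve the conclusion that this line shows no detectable autocrine activation.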